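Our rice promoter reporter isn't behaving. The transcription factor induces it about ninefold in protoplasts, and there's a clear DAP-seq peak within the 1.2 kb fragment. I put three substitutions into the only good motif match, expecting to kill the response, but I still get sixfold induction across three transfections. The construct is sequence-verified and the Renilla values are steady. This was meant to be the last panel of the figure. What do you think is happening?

Most likely your site contributes, and weaker sites below the scan cutoff supply the rest. Ninefold versus sixfold could also be within transfection noise. In order, I'd consider these:

- Other sites remain. Rescan at a relaxed threshold, including half-sites, especially under the DAP-seq summit, and mutate candidates together.
- The mutant site still binds. Replace the whole core, checking that you create no new match.
- Activation is indirect. Test a glucocorticoid receptor fusion with dexamethasone and cycloheximide, measuring reporter RNA.

The quickest test is deleting about 100 bp around the summit, alongside a gel shift with wild-type and mutant versions of that region. If induction survives, move to a 5′ truncation series. If it drops but no candidate explains it, mutate across the region in 10 bp blocks, since scans can miss tight homodimer sites where one half differs from the usual motif, as in some plant MYBs. Compare basal activities too, since a lower baseline can hide a large loss. For now, the panel shows that induction persists despite this mutation.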